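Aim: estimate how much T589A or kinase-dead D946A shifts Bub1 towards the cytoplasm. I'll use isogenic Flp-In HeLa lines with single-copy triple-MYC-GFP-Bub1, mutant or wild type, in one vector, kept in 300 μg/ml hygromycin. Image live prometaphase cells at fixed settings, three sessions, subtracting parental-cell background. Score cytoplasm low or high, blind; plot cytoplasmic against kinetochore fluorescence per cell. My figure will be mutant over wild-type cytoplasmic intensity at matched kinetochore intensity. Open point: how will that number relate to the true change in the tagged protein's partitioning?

Let's draw kinetochore intensity against cytoplasmic intensity, which gives us a binding curve for each protein. Could a mutant look more cytoplasmic simply because there is more of it? A single copy at the same locus makes large differences unlikely, although stability could still vary. More importantly, extra protein with unchanged binding only moves a cell along the same curve. At matched kinetochore intensity, we would still get a ratio of one.

That matching would become unreliable if kinetochores were saturated, because very different cytoplasmic levels would then give nearly the same spot brightness. We would need to be on a nearly flat plateau, which our per-cell plots will show. Competition from any endogenous Bub1 also helps keep the tagged signal responsive to its concentration.

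So we expect the number to track the true fold change in cytoplasm-to-kinetochore partitioning, without a substantial bias from expression. We should use the overlapping, rising part of the curves, subtract local cytoplasm from each spot, and calculate from measured intensities, leaving the low or high scores as description. A value of two means that the mutant needs twice the cytoplasmic concentration for the same kinetochore loading. It doesn't mean that the cytoplasmic share of total Bub1 has doubled.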